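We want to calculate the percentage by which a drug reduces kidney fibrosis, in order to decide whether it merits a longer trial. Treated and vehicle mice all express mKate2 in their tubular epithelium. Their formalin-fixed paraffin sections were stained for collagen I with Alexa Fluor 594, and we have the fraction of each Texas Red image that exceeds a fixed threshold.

Consider what makes a pixel count. The filters pass light from Alexa Fluor 594, which emits near 617 nm, and from mKate2, which emits near 633 nm. Since mKate2 can keep fluorescing through fixation, embedding and dewaxing, either can exceed the threshold.

Let C be collagen area, R suprathreshold reporter area and O their overlap. Neglecting autofluorescence, the measurement is M = C + R − O. If E = R − O is equal in both groups, then:

Apparent reduction = (C_vehicle − C_drug) / (C_vehicle + E).

Thus, when E equals the vehicle collagen area, the apparent benefit is halved. If the drug preserves tubules, E changes too, and the benefit could disappear.

The remedy is to bring E near zero. Label new sections with Alexa Fluor 647, and check specificity in reporter-negative kidney. Survival is supported only qualitatively, in airway, so first image DAPI-only kidneys with and without the reporter in every channel, matching injury, processing and settings. Choose the threshold from these, require negligible reporter-only area in the 647 channel, and then calculate the reduction.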